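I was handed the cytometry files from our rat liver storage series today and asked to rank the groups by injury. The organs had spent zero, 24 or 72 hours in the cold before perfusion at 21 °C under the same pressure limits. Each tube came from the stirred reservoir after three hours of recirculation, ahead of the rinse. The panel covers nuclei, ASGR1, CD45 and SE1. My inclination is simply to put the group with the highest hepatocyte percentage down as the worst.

Could the order come out backwards? That happens with first effluent, which is collected before severely injured livers have yielded most of their intact hepatocytes. These tubes hold what accumulated across the entire recirculation, so the late arrivals are included and I can proceed as intended.

I will divide ASGR1-positive, CD45-negative, SE1-negative cells by all whole nucleated cells, multiply by 100, and read higher group means as greater injury. I will show absolute counts and the spread too, keeping my conclusions at the group level.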